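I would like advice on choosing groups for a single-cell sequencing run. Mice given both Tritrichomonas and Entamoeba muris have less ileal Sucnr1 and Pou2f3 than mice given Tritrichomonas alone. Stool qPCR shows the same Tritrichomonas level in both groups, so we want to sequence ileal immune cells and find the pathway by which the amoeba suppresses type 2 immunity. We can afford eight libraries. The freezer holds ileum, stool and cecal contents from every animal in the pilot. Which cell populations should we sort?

Before sorting anything, run Tritrichomonas ribosomal DNA qPCR on those cecal contents. Stool copies can stay level while the cecal population shrinks, and ileal tuft transcripts follow the cecal population. Your libraries might simply compare stronger and weaker stimulation.

Plot each pilot mouse's expression against cecal copies, then fit burden, group and sex together. If both groups share one line, reduced burden is the leading explanation, although correlation cannot exclude suppression. If co-infected mice fall lower at comparable burdens, sequencing is better justified, and you should choose animals matched for cecal copies.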